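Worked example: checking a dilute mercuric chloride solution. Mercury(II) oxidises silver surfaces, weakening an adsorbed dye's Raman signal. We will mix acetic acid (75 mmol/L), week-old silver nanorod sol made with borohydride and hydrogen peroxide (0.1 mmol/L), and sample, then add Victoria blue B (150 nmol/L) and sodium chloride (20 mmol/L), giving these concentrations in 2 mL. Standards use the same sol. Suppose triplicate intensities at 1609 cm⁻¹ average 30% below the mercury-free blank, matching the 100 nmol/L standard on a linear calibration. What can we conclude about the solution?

Start with the amounts in the tube. At 100 nmol/L, 2 mL holds 0.2 nmol of mercury, alongside 0.3 nmol of dye. Taking 0.1 mmol/L as the silver concentration gives 200 nmol of silver, of which roughly a few percent, or several nanomoles, lies at the surface. Mercury therefore cannot exhaust the silver, yet it is comparable in amount to the dye and can plausibly alter enough of the strongly enhancing sites to lower the signal by 30%. Your linear calibration confirms that the response has not saturated.

Leftover borohydride deserves a thought, since even a fraction of a micromole per litre could reduce this much mercury before it oxidised any silver. However, borohydride hydrolyses over minutes to hours in a near-neutral or mildly alkaline sol, and silver and peroxide hasten its loss. A week allows very many half-lives. The acetic acid then brings the pH to about 3, where any remainder would disappear in well under a second. Peroxide also decomposes on silver during storage, and any residual effect is shared by the blank and standards made from the same sol.

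Chloride could complex mercury and change its reactivity, since it is in roughly 200,000-fold excess. However, it is added after mercury has met the silver, and equally to every tube. The chloride from the mercuric chloride itself is only about 200 nmol/L, negligible beside the 20 mmol/L that controls aggregation.

You can conclude that the assay mixture contains about 100 nmol/L mercury(II), equivalent to roughly 20 µg/L mercury or 27 µg/L mercuric chloride. The original solution contains that concentration multiplied by 2 mL divided by the sample volume, so a 200 µL aliquot, for example, would indicate about 1 µmol/L.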